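A signalling researcher would expect an antibody against the Akt kinase's target motif to detect only sites matching that motif. It also detects partial matches, however, so mutating a protein's one perfect site can leave the band standing. In general, defining candidates by their textbook form undercounts them and makes the survivors look misleadingly uniform.

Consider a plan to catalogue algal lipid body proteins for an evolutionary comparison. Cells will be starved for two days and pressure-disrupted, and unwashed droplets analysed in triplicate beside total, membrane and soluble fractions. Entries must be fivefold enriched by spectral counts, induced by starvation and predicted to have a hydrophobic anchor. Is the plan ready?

These three requirements amount to a perfect motif, and residents lacking any one are the partial matches. The catalogue would be too short, and would falsely suggest that droplet proteins are all induced and anchored. Real ones need be neither. More surprisingly, an abundant coat protein can be unenriched over every control in a usable preparation, possibly because contamination and shedding even out its shares.

The plan therefore needs a separate entrance for abundance. Admit the top 10% by length-normalized counts as candidates, excluding obvious contaminants, and let no other criterion veto them. This cutoff is provisional, so confirm entries by microscopy. Judge the preparation by intact stained droplets and a plentiful major coat protein, whose ratio should serve neither as a quality test nor as a threshold.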